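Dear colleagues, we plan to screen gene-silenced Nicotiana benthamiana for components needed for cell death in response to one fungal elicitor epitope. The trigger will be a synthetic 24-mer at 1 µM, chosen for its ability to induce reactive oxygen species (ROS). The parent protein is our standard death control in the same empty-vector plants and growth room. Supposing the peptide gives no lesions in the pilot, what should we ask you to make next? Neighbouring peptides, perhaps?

Unresponsive plants would be the natural suspect, except that the parent protein kills under your conditions. Consider instead that you are choosing a fragment by one response and relying on it for another. Taken out of its protein, a sequence need not retain all its effects, even when it includes all the residues that are recognised.

For one fungal elicitor family, it is death that goes missing: a free peptide can induce ROS and leave the leaf green, while the same segment kills at 1 µM on a carrier. Better stability or conformation might explain this, but neither has been tested. A blank pilot could therefore send you searching neighbouring regions when you already hold the right one.

Ask us first for the same 24 residues behind His-tagged maltose-binding protein (MBP), plus a version with four native residues added on each side. We would purify both on nickel resin and leave the carrier on. Compare them with your peptide at 1 µM, including identically purified MBP and the full-length fusion on each leaf, and score days two to five in three independent experiments. We would not count on more peptide or capped ends, since neither is known to restore killing. If a short fusion kills reliably and MBP does not, use it for the death screen and reserve the peptide for ROS.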